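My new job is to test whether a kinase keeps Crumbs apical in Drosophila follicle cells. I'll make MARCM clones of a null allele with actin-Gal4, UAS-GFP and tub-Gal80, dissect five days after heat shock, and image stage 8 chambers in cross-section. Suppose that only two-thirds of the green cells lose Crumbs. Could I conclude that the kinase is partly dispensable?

My denominator would rest entirely on one signal. Whenever something besides the target can produce such a signal, the count swells and the target inherits the intruder's behaviour. Water testers meet this with Legiolert: other bacteria can turn the wells brown, imitating Legionella that has survived treatment.

My apparent survivors might be cells that never lost the kinase. With this driver, non-mutant follicle cells can express GFP from stage 6 onward, probably because Gal80 no longer restrains all the Gal4. The evidence is thin and the frequency unknown, but an absolute requirement could look partial. So I couldn't draw that conclusion.

I'll score MARCM before stage 6, and mark stage 8 clones by loss of ubiquitin-driven nuclear GFP. Damage can strip both GFP and Crumbs from healthy-looking cells, so I'll separate ovarioles with needles, pipette only after fixation, look for twin spots, and examine identically handled ovaries that can't form clones. If mislabelling is responsible, the unaffected mutants should disappear.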